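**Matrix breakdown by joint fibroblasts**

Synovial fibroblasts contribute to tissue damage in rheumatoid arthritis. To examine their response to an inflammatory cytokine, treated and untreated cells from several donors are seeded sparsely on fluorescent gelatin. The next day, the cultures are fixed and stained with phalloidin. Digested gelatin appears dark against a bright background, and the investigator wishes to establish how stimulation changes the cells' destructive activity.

A fibroblast may digest gelatin where it touches it, or at a distance through released protease, including enzyme carried on vesicles. The distant component can shift much more than the local one. Measuring only under cells omits it, while total degradation per cell averages the two responses.

Make a filled actin mask and count spots blind on either side of its boundary. Report the percentage of cells overlying spots and the number of underlying spots per degrading cell. Then calculate:

Distant activity = outside spots ÷ (field area − mask area).

Use at least three independent experiments with equal final cell density and incubation time. Gelatin incubated without cells supplies the blank. Where distant activity does not exceed it, local measures are enough.

Cytokines may also alter movement, and a departing cell leaves its holes behind. Therefore, track both groups live on the same gelatin. Extra distant spots without extra speed argue against greater travel, but do not prove secretion. The contribution of release must be checked for each cell type, by analysing conditioned medium and vesicles and by depleting the candidate protease.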